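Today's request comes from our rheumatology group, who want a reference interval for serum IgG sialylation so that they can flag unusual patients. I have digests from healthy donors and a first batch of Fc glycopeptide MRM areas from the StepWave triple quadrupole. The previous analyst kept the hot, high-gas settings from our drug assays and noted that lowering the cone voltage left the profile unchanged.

My interval could sit too low if drying removes sialic acid, and an unchanged profile at lower cone voltage cannot exclude that. Before calculating percentiles, I'll track F = D/(D + P), where P is a sialylated parent's area and D is its coeluting product lacking one sialic acid, resolved from the native form. I'll cross high and low desolvation temperature, gas flow and capillary voltage, choose minimal F with sufficient signal, and reacquire the donors. Evidence across backbones is thin, so I'll also see whether cone or offset moves F.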